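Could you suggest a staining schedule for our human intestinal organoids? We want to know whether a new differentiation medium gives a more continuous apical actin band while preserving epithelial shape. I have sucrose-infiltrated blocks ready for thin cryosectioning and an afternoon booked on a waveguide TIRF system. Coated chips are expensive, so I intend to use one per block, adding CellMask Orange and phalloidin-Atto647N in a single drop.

Budget for two chips per block. That single drop can scatter dense spots of actin label over the waveguide, and any near the apical edge could distort your continuity score. The spots depend on combining the stains, so buying the Atto565 conjugate would not help.

Cut successive sections, one per chip, and process them in different dishes. Allow 30 minutes for three PBS washes at 37 °C to uncover binding sites. Next, spend 15 minutes at room temperature staining one with phalloidin diluted 1:100 in PBS and its partner with CellMask diluted 1:2,000. Follow with two 5-minute washes, 10 minutes in 1:500 Sytox Green, two more washes and mounting.

At the microscope, use the nuclei to find corresponding organoids. Score continuity on the phalloidin section. Judge shape on the other, once illumination through the waveguide has faded the chip-bound CellMask to a steady level.

Support for the spotting effect is limited. If you can spare a chip, try your original mixture on it and compare with phalloidin alone at unchanged settings.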